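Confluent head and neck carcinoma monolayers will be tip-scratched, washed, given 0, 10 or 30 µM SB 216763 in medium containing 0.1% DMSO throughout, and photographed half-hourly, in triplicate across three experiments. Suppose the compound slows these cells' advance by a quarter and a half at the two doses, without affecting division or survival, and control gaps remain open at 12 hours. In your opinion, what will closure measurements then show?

Let's draw two cell fronts moving into a gap. The area they cover depends on their speed and the time elapsed, so we need to ask whether anything could break that link.

We might worry about DMSO, which can alter motility. But every well, including the zero dose, gets 0.1%, so any solvent effect is shared. To distort the comparison, it would have to interact strongly with the inhibitor, which is unlikely at this low concentration.

Could division fill the gap and hide the slowing? It may contribute a little, but it is unaffected by the drug, and over 12 hours closure should mostly reflect movement. We also have no ceiling problem, because control gaps are still open and treated cells cannot catch up with a finished control.

So we should see dose-dependent slowing of closure, with the area covered at about 75% of control for 10 µM and 50% for 30 µM. For illustration, if controls close 60% of the gap by 12 hours, comparable treated scratches will close roughly 45% and 30%. Since tip scratches vary in width, we should compare area covered per unit scratch length over time, and those slopes should fall near 1 : 0.75 : 0.5.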